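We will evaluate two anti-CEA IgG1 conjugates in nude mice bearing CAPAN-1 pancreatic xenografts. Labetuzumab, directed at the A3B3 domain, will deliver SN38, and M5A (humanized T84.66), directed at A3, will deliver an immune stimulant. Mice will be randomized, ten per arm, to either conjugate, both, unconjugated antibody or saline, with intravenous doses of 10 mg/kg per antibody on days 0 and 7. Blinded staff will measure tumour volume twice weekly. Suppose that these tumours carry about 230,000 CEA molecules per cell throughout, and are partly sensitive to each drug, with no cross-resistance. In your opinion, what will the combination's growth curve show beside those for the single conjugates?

My first question is whether these antibodies get in each other's way, since A3 lies within the A3B3 region. Sharing a region does not mean sharing an epitope, though. Two immunoglobulin-like domains offer room for separate footprints, and these antibodies are generally assigned to different CEA epitope groups.

How bad would competition have to be? At 230,000 copies per cell, I estimate roughly 10 to 40 picomoles of CEA in a 100 milligram tumour. Each dose is about 1,300 picomoles, of which perhaps 1 to 2% reaches that tumour, so local saturation is plausible. Even so, erasing the benefit would take strong mutual blocking across much of the tumour, roughly halving each payload's delivery, or the weaker conjugate largely displacing the stronger. I think that is unlikely, and a quick cross-blocking assay on CAPAN-1 cells would check it.

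I also wonder whether the stimulant can work in nude mice. They lack most T cells but retain macrophages, dendritic cells and natural killer cells, and the stated partial sensitivity already tells me it has activity here. That limits durable immune control more than the initial response.

I therefore expect the combination curve to lie below both single-conjugate curves, separating over roughly the first two weeks, with saline and unconjugated antibody growing fastest. Two partly effective payloads without cross-resistance should give deeper suppression and a longer growth delay, probably followed by regrowth after dosing ends. That would show added benefit, though it would not by itself establish synergy.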